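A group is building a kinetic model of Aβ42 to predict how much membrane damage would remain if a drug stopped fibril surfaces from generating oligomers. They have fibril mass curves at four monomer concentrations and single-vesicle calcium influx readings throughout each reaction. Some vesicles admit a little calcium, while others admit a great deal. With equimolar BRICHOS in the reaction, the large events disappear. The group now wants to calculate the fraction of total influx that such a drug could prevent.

First establish where the large events originate, independently of BRICHOS. The reason follows from how the signal arises.

With free monomer m, fibril mass M and reaction orders p and q, each oligomer population obeys dO/dt = k₁m^p + k₂m^q·M − k₃O. Event counts are proportional to fO, where f is the active fraction. BRICHOS can lower k₂, but it can also lower f by neutralising finished oligomers. Setting k₂ to zero leaves primary production running, whereas setting f to zero erases any population, whatever its source.

Count large and small events separately, and test what the equation implies. Initially M is negligible, so a substantial early rise indicates primary formation. Adding about 2% seeds supplies M, so secondary products should dominate. A chemically unrelated secondary-nucleation inhibitor should spare primary products. Adding BRICHOS to preformed aggregates tests f.

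If these tests agree, fit all concentrations globally, simulate with secondary nucleation switched off for both oligomers and fibrils, and weight each population by its influx per event. Large events that prove primary would survive a drug that only blocks surfaces. Until then, the preventable fraction is unresolved.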